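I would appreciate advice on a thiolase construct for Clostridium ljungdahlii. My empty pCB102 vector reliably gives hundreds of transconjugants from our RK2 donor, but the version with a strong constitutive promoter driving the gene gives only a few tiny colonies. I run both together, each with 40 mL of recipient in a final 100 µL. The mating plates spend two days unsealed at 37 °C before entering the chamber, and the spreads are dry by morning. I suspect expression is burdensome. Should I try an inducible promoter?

The telling detail is that your plates spend two days drying and the spreads finish dry. Sparse colonies often trace back to excess water when matings use fresh agar, generous volumes or sealed bags. Your preparation removes that cause, and the productive empty vector confirms that the mating conditions work. It is reasonable to suspect the insert, so proceed with the promoter swap.

First, place the gene under a tightly controlled inducible promoter known to function in your host. Also build a promoterless version, which will help separate an effect of expression from one of plasmid size or sequence.

Next, transfer both alongside the original construct and the empty vector, leaving your mating routine unchanged and omitting inducer. Use three replicates and express the counts per recipient. If both new versions restore the yield, expression burden is the likely explanation. If neither does, examine the insert DNA itself.

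Finally, rescue plasmids into E. coli and digest them to look for deletions. Increase the inducer gradually once you have intact clones.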